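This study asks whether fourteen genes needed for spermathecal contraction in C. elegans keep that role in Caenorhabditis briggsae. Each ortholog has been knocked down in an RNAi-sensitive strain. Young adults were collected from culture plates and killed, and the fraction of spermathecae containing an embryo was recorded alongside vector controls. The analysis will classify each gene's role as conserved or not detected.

Normal occupancy in crawling worms can coexist with frequent transit failure under immobilization, perhaps because movement helps empty the spermatheca. Raised occupancy will therefore advance a gene, while every other knockdown will be filmed before classification. We will record first ovulations in bead-immobilized adults until exit or for 30 minutes, count unfinished transits as failures, and compare failures and timings with identically mounted controls, which must almost always succeed. "Not detected" requires normal results in both assays, and unfilmed genes remain unresolved. Evidence for this discrepancy is slim and comes from C. elegans, so both readouts will be reported.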